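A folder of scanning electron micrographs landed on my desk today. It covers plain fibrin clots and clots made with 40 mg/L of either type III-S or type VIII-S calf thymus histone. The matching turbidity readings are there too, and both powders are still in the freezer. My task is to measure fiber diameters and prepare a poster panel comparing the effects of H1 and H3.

I can measure the fibers, but the H3 heading has to go. Type III-S should be mostly H1. Type VIII-S, despite its traditional name, is probably dominated by H4 and H2 variants, so I would be crediting a minor ingredient with the whole effect. I will label it "mixed core histones, 40 mg/L" and add the lot number. A claim about H3 requires fresh clots with recombinant or individually purified H3.

Could the pictures confirm the identity? They cannot, since VIII-S may make fibers thicker or thinner, and its turbidity may or may not match that of the H1 fraction. I will just compare each group with the plain clots.

The composition evidence is limited to one lab, so I want tryptic LC-MS/MS on our powders, with variants summed by family and shared peptides counted once. I will also run 15% SDS-PAGE beside purified histones, because digestion can leave H3 underrepresented. Until I have measured mass fractions, no individual histone molarity goes on the poster.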